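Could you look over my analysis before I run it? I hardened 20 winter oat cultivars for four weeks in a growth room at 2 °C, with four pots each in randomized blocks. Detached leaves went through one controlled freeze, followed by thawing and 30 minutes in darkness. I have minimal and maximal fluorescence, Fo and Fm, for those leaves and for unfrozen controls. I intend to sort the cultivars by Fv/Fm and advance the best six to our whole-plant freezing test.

Your analysis suits this material. I would question indoor hardening in winter wheat or triticale, whose leaves seem to need weeks of natural frost before their fluorescence says much about plant survival. You are working with oats, a less hardy crop for which chamber hardening and Fv/Fm are a reasonable first screen. Carry on with the readings you have.

1. Calculate Fv/Fm = 1 − Fo/Fm for every leaf.
2. Look over the unfrozen controls, which should be similar among cultivars and near 0.8, or slightly lower after hardening.
3. Average the frozen leaves within each pot, so that the pot is your replicate.
4. Fit cultivar and block effects, and list cultivar means with confidence intervals. Higher values indicate less freezing injury.
5. Advance the leading six, adding any near ties if space allows.

A leaf score remains an indirect measure, and your planned whole-plant test is the right confirmation. Including one or two low scorers there will show whether the ordering holds for regrowth.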